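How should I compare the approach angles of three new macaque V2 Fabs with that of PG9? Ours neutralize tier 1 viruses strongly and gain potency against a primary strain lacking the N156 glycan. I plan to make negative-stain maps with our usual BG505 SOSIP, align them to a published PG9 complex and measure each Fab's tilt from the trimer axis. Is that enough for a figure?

An approach angle comes from averaging particles in which the Fab sits on a whole trimer, since the trimer defines the axis. Your usual Env may not supply any. Some macaque V2 Fabs with your profile show up solely on single protomers with one Env, yet give intact complexes with stabilized CH505.N156Q SOSIP. Try that before deciding that yours break trimers and have no measurable angle.

Use the version with a chimeric gp41, E64K and A316W. Don't assume a BG505 glycan mutant will substitute, because its N156D SOSIP binds PGT145 very poorly and produces more non-native particles. Check PGT145 binding ahead of purification, and see intact trimers by EM before mixing in Fab.

Fit both closed and occluded-open models. At low resolution, the known complexes match the latter, with protomers rotated outward, so report orientation relative to the bound gp120 as well as the trimer axis.

Canonical apex antibodies mostly need N156, so keep the published complex as your PG9 reference, and add CH505.N156Q grids for your three Fabs.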